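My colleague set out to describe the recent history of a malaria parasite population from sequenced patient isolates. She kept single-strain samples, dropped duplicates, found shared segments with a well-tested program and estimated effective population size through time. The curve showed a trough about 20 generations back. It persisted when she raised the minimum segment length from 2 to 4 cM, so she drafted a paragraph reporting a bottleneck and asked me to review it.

The draft may be dating a crash that never happened. Even accurately called segments can deepen this IBDNe trough when their ancestor lived under 1.5 generations ago. Her 4 cM cutoff preserves those long segments and worsens older estimates. Excluding them helps greatly in simulations, where ages are known. Lacking ages, she should restore 2 cM, divide pairwise sharing by map length, and refit after pruning at several thresholds spanning 0.25 to 0.5. That substitute is unvalidated and other groups' findings vary, so she should check it on simulated data. A bottleneck still needs outside evidence.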